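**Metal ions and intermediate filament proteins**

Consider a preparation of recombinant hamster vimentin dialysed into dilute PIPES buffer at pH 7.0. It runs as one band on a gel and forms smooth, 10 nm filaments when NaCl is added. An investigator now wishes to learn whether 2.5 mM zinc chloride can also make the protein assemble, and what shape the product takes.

The usual first choice is to fix the reaction and examine it by negative-stain electron microscopy. Expect sparse, irregular material that wrongly suggests failure. Zinc can produce very large bundles, which probably escape capture on the grid, although this explanation is untested. Instead, combine 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl₂ directly on a slide. Cover it, keep it from drying for 15 minutes, and view it unwashed by differential interference contrast. Including fluorescently labelled vimentin confirms that the fibres contain protein. Electron microscopy remains appropriate for NaCl filaments.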